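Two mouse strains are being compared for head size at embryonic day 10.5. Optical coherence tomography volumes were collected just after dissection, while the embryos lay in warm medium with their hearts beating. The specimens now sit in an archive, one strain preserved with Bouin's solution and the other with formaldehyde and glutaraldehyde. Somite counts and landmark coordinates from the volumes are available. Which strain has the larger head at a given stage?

First establish what state the tissue was in when the images were made, because that determines what the coordinates mean.

Centroid size is C = √(Σd²), where each d is a landmark's distance from the centroid. If processing multiplies every distance by k, the observed size becomes √(Σk²d²) = kC. Living size is therefore the observed size divided by k, with no cube root. An observed ratio between strains is likewise the true ratio multiplied by k₁/k₂.

Had the archived specimens been imaged, this would matter greatly. A starting value of k for Bouin's is 0.735, whereas formaldehyde–glutaraldehyde generally costs less than a tenth of linear size. Identical strains could look very different. Those values are not consistent across laboratories, so anyone using the archive should check them by measuring the same heads fresh and preserved.

These volumes, though, show living embryos supported by medium. No fixative had touched them, so k₁ = k₂ = 1. Calculate centroid sizes directly and compare the strains as usual, accounting for somite count and litter.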